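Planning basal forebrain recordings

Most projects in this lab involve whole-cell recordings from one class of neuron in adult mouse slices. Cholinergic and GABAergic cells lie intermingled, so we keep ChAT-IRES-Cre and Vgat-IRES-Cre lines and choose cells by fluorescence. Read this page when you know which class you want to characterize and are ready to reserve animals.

1. For ChAT, use a reporter cross or Cre-dependent AAV, because both are usually highly specific.
2. For Vgat, choose AAV, because crosses retain developmental labeling and can also mark most cholinergic neurons.
3. When injecting, give adults about 30 nl and record four weeks later, allowing expression to build.
4. Validate either method yourself, because labs' results differ. Divide marker-positive fluorescent cells by all fluorescent cells in your recording area, seeking at least 95%. Use ChAT immunostaining or Vgat in situ hybridization, as appropriate.
5. Inspect every cross animal, because occasional mice show obvious off-target expression and must be excluded.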